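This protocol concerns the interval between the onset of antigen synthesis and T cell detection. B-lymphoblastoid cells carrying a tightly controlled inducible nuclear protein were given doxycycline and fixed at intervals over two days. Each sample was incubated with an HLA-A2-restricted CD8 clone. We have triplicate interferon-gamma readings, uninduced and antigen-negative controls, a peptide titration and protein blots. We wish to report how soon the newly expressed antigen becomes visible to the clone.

Recognition after induction reflects both the build-up of an epitope's source and its delivery to the surface. For class II epitopes from stable nuclear proteins, that source is slowly processed, accumulated protein, and induction can add days to an estimate of replenishment. Such a question calls for stripping established presenters at pH 3.1 for 20 minutes on ice and following their recovery.

Our clone is restricted by HLA-A2, a class I molecule supplied largely from recent synthesis. The slow class II route is not involved, and onset after induction is the quantity we want. We will therefore analyse the existing time course directly.

We will subtract the antigen-negative mean from each reading and confirm that uninduced cells remain at background. Onset will be the first sample exceeding the uninduced mean by three standard deviations, provided later samples also do so. We will report the interval between that sample and the preceding one, alongside the blots. The peptide titration will identify any saturated readings, which will be excluded from slope estimates.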